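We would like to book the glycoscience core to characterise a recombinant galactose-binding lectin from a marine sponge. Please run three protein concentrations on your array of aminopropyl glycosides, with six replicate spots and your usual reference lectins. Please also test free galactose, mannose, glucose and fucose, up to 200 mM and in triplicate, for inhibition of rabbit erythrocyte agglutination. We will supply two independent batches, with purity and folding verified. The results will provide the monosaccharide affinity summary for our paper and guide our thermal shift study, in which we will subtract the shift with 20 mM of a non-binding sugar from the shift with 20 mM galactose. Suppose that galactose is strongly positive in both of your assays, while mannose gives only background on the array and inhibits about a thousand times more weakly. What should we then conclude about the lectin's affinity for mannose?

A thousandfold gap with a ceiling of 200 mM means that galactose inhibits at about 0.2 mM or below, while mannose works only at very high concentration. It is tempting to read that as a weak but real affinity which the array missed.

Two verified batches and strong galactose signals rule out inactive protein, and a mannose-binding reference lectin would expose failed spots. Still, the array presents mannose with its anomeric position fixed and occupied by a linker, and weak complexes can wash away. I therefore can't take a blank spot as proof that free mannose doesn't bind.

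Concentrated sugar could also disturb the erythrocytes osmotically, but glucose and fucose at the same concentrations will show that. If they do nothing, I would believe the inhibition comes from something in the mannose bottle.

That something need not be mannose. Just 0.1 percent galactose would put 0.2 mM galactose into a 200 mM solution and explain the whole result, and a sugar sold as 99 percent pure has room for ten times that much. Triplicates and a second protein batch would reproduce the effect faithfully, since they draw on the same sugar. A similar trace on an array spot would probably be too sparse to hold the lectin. With or without contamination, then, mannose competes poorly at the sites that hold red cells. But your summary and subtraction concern the whole protein, so could mannose bind somewhere else unseen? A second site that encloses the anomeric hydroxyl would accept only free sugar. It could grip neither an aminopropyl glycoside nor an erythrocyte glycan, and filling it need not inhibit agglutination. Both assays would give exactly your results even if that site bound mannose as tightly as the first binds galactose.

I would therefore leave the affinity for free mannose undetermined, and state only that the tethered sugar gave no signal and the free sugar inhibited poorly. A hidden site is just a possibility, but binding there could stabilise the lectin and make your subtraction understate the galactose effect. Glucose and fucose are open to the same doubt.

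Before the thermal shift study, measure all four free sugars by calorimetry, and choose a control with negligible occupancy at 20 mM. Repeat any flat titration at a second temperature, because binding sometimes produces very little heat.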